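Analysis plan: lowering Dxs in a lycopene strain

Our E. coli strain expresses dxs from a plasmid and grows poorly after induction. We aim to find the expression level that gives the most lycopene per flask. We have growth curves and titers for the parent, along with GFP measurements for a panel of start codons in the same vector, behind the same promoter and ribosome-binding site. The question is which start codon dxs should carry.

A hasty report would assign each dxs variant its GFP percentage, possibly putting the series in the wrong order. Start-codon strength can differ severalfold between genes despite identical upstream DNA, even for the common starts.

We will therefore randomize all three positions of the dxs start and screen 100 colonies, giving about a 99% chance of a hit if three codons are suitable in an even pool. Clones will be ranked by lycopene titer, with biomass recorded and the parent run alongside. The leaders will be sequenced, rebuilt and retested. GFP values will exclude no candidate.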